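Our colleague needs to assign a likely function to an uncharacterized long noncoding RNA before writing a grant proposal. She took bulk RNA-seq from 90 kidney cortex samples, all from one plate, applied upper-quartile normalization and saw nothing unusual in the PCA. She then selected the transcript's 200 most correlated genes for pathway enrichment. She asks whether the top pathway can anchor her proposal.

Test every normalized gene against log library size before trusting that pathway. Counts often rise faster or slower than sequencing totals, and a single scaling factor cannot remove both trends. Her partner list could therefore include strangers with matching trends and omit true partners with opposing ones. Neither one plate nor an unremarkable PCA excludes this.

About 95% of the Spearman coefficients should lie within ±2/√90, or ±0.21. If many more than 5% fall outside, regress each gene on log library size, rerank using residuals and repeat the enrichment. This also removes any biology that tracks depth.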